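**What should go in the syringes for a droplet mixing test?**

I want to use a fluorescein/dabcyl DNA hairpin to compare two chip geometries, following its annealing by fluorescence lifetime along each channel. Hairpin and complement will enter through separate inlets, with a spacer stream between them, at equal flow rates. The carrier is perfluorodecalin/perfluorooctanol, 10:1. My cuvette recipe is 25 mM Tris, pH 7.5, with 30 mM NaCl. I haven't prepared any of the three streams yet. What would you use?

**Best answer**

You're asking a probe characterised in bulk water to report from inside an emulsion. A probe can respond to its new boundary as well as to the process under study, and the readout doesn't label which is which. Here a decay altered by the droplets could be counted as more or less annealing, and you might credit the wrong chip.

The setting to change is the salt. With this carrier, hairpin decays go wrong at low NaCl, even if they are indifferent to it in a cuvette, and recover when it is raised. This is probably an interface effect.

Fill all three syringes using 25 mM Tris, pH 7.5, 150 mM NaCl and 0.2 mM MgCl2. Include the spacer, because water there would leave only 100 mM after mixing. Before comparing chips, run hairpin alone and pre-annealed duplex through each. Their decays should match the cuvette and stay constant along the channel. If they don't match, step the salt up in both formats.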